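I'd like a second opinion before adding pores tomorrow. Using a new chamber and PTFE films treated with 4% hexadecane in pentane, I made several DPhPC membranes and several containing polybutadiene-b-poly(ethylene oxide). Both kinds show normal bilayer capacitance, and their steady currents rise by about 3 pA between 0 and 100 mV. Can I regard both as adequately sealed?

Yes, you can. A shared pretreatment becomes a concern when it contains silicone oil, which is reported to make these hybrids leak while sparing pure DPhPC. You used hexadecane alone in a new chamber, and that suits both membranes.

Read the baselines in the normal way. Dividing 3 pA by 100 mV gives 0.03 nS, comfortably below the customary 0.1 nS guideline, and your capacitance readings argue against oil plugs. Keep your preparation as it is, repeat those two checks on tomorrow's membranes, and add the pores.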